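Is the sample you measure still the sample you took? A radiolabelled drug metabolite can be present in plasma yet absent after lengthy extraction. It probably decays into another expected metabolite that retains the label, so recovery looks excellent and nothing in the profile seems amiss.

Cattle neutrophils also change unobtrusively. These white cells begin programmed death within hours in chilled blood, but in its early stages they still exclude dye, and a simple viability test scores them as healthy. In each case the starting material is disappearing behind a reassuring number.

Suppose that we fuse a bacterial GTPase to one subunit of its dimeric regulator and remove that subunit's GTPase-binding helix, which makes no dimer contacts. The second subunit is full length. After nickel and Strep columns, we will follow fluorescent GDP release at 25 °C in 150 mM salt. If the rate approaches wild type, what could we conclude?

Our reassuring number would be the rate. The purified complex corresponds to the fragile metabolite: without that helix's hold on the GTPase, it can shed its full-length subunit. The products include wild-type homodimers, which may keep release going much as the breakdown product keeps the label. We could then wrongly declare the helix unnecessary. Near-normal activity supports that conclusion only for a complex shown to survive assay conditions, so proceed as follows.

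1. Prepare the wild type, both single deletions and the double deletion.
2. Run second-column fractions on a gel, and pool only early ones with balanced subunits.
3. Gel-filter cold and assay promptly, including an untethered wild-type mixture for comparison.
4. Check each construct by size exclusion with multiangle light scattering in assay buffer at 25 °C. Look for free dimer and species near twice the expected mass.
5. Assign helix function from intact constructs alone, and report other rates as those of mixtures.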